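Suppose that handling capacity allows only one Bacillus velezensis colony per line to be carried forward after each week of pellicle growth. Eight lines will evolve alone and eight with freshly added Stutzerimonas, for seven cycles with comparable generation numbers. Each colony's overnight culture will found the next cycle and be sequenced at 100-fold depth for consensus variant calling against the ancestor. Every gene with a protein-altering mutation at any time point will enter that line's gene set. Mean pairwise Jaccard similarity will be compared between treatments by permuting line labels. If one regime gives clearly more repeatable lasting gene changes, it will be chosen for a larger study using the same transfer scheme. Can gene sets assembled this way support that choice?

The main concern is that counting mutations from any time point could fill the gene sets with short-lived variants, whereas the decision concerns lasting changes. Whether it does depends on what can happen to a mutation after it is recorded.

A mutation arising in a pellicle is either lost at transfer or carried by the chosen colony. If carried by that colony's founding cell, it is present in essentially the whole overnight culture, which is both sequenced and used to start the next cycle. Every later Bacillus cell in the line then inherits it. No competing lineage remains to displace it, so the accumulated set should closely match the final genotype. This also holds for mutations first seen in cycle seven, which are already fixed.

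There are few ways around that inheritance. A variant arising during colony or overnight growth would have to reach a majority to enter the consensus, requiring a very early origin or an exceptional advantage. A colony founded by a mixed clump could occasionally yield a call that later disappears, as could a true reversion. These isolated events are unlikely to create a clear difference across eight lines per treatment, and the serial sequences would reveal them. At 100-fold depth, random read errors should rarely become consensus calls. Colony isolation and the large sequence distance from Stutzerimonas likewise leave little room for partner reads to become Bacillus variants.

The bottleneck will also fix chance passengers and discard some beneficial mutations. That could lower similarity, and would matter if the aim were to infer adaptation in large, continuously mixed populations. Here, however, the larger study uses the same transfers, so those effects belong to the repeatability being predicted. Comparable generation numbers remove the obvious imbalance in mutational opportunity.

Finally, pairwise Jaccard values are not independent, since each line contributes to several pairs. Permuting whole lines respects that dependence. Sparse gene sets could leave the comparison inconclusive, but the proposal makes its choice only if the difference is clear.

Gene sets assembled this way can support the choice, because the transfer scheme makes recorded changes effectively lasting ones. I recommend proceeding as planned.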